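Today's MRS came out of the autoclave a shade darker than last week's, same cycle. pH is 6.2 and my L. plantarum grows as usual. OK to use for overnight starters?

Yes, go ahead and use it. A pH of 6.2 is right for MRS, and normal growth of your L. plantarum is the check that matters for starters.

The darker shade is almost certainly a little extra Maillard browning, as glucose reacts with the peptones and extracts during heating. It varies even on the same cycle, because load size, bottle volume and cooling time change how long the medium stays hot.

If you read ODs, blank against this same batch. To keep the next one paler, take it out as soon as the autoclave is safe to open.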